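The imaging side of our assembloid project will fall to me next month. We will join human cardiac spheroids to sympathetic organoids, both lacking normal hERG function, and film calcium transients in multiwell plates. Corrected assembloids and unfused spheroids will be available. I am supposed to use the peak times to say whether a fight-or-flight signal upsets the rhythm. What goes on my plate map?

If I fill every treatment well with isoprenaline, I could film fast, even transients and wrongly dismiss sympathetic triggering. That drug misses the irregularity that nicotine under atropine brings out in innervated KCNH2-mutant rings. This is known for two variants in one background, so my plate has to show whether our spheroids behave likewise.

Mutant and corrected assembloids each get two sets of wells. Borrowing the ring doses, I'll give one set 1 µM isoprenaline and the other 30 µM nicotine under 100 nM atropine. I'll film beforehand, compare changes in the standard deviation of peak intervals, and watch for extra transients, because speeding up can itself shift that number.

Unfused mutant spheroids get nicotine under atropine too. I'll suspect a direct muscle effect only if they become more erratic than in their own first film. Corrected assembloids will demonstrate coupling if that challenge speeds them and propranolol undoes it.

Both stimuli go on the map, and if only mutant assembloids given nicotine become erratic, we carry on fusing.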